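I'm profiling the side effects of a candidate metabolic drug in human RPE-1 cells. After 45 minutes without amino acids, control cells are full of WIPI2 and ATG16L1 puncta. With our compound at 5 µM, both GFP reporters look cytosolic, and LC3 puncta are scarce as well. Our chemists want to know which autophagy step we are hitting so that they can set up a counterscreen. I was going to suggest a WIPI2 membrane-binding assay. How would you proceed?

Going straight to a binding assay is what most groups would do, but your images have not shown that binding is lost. WIPI2 spread thinly over numerous stalled membranes can look exactly like free WIPI2. You could build a counterscreen around a step that still works. I would first do the following.

1. Grow the imaged lines in dishes, and prepare fed cells, starved cells with vehicle, and starved cells with 5 µM compound. Harvest at 45 minutes and check viability.
2. Break the cells mechanically in ice-cold, detergent-free sucrose buffer. Spin twice for 15 minutes at 1,600 × g, keep an input aliquot, and sediment membranes at 137,000 × g for 20 minutes. These settings are borrowed from plant work, so verify the separation in your cells with calnexin for membranes and lactate dehydrogenase for cytosol.
3. Blot input, supernatant and pellet for WIPI2, ATG16L1 and ATG12–ATG5. The input tells you whether abundance or conjugation has changed.
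4. For every protein in each replicate, divide target/calnexin in the compound pellet by target/calnexin in the vehicle pellet. This is your deciding measurement, and it can rise even as puncta disappear.
5. Assess lipidation by resolving LC3-I from LC3-II, for which a 15% SDS gel usually suffices. ATG5 knockout cells identify LC3-II by lacking it. Run a time course that includes 30 minutes, with and without bafilomycin A1, to separate formation from turnover.

Pursue the binding assay if WIPI2 leaves the pellet while its input stays constant, since that supports poor recruitment or retention. If the early proteins hold or increase while LC3-II production declines, aim the counterscreen at events after binding, up to and including lipidation. If lipidation survives too, investigate phagophore assembly.

Before briefing the chemists, check that retained protein floats with membranes in a density gradient, because a compound can cause aggregation. Even then, you will not know which membranes carry it without a method such as immunoelectron microscopy. Confirm any proposed drug target genetically.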